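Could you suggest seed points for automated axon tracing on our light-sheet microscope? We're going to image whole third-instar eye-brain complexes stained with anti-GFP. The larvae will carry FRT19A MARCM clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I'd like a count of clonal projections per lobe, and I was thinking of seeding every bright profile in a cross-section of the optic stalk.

Seed from GFP-positive cell bodies in the eye disc. In your genotype, Bolwig's nerve stains for GFP despite Gal80, so seeding in the stalk would add one false projection per lobe.

In each volume, first find this larval optic nerve, which arrives from the mouth hook region, crosses the disc with no cell bodies there, and runs through the stalk into the brain. Mark it for exclusion and keep the specimen, as its signal does not mean general Gal80 failure. Then count only traces that run unbroken from a labeled disc cell body.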